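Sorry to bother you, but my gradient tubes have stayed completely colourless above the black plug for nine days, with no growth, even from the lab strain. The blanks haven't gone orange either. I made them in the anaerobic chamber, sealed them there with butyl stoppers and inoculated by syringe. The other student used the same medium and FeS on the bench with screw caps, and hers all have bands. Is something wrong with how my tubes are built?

Yes, your tubes almost certainly have no oxygen in them. A gradient tube needs ferrous iron diffusing up from the plug and oxygen diffusing down from the headspace, and sealing with butyl in the chamber locked in anoxic gas. The colourless blanks give it away, because iron rusts even without cells when oxygen is present. Your colleague's tubes got their air on the bench.

You can test this and probably rescue the batch today. Open a few tubes aseptically, including a blank, and fit loose sterile caps, or vent the stoppers with a needle attached to a sterile 0.2 µm filter and flush some air through. Orange colour should start to appear within a day or two. Then reinoculate from an active culture, since the original cells may not have survived nine days without oxygen.

For the next batch, I'd do the following:

- Let the FeS plug set, then add the overlay on the bench, gassed with CO2 to your usual pH. Keep the FeS stock itself anoxic.
- Leave the same air headspace as your colleague and cap the tubes as she does. Butyl stoppers also work if there is air beneath them.
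- Let the tubes stand overnight so that the gradients form.
- Inoculate about 10 to 20 µL in a vertical line, starting just above the plug and drawing upwards, so that some cells land at the right oxygen level.
- Include a blank and the lab strain. Expect a sharp band within about a week, compared with a more diffuse haze in the blank.

If the vented tubes are still colourless after three days, check the overlay pH, which should be around 6.1 to 6.5. Bicarbonate medium can lose CO2 in a chamber and turn alkaline, leaving little dissolved iron to rise from the plug. In that case, make a fresh batch alongside your colleague and inoculate from one of her bands.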